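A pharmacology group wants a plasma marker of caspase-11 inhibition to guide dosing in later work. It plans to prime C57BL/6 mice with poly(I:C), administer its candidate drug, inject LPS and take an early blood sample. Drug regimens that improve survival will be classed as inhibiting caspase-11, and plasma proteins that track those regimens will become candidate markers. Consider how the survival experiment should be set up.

**1. How do you secure a challenge that is lethal without TLR4, before collecting any plasma?**

Pilot it in matched wild-type and *Tlr4*−/− mice. Start with intraperitoneal low-molecular-weight poly(I:C) at 10 mg/kg, followed after seven hours by intraperitoneal LPS at 25 mg/kg in PBS. Watch beyond 48 hours, because TLR4 loss delays death. Keep the dose if both groups reliably reach humane endpoints and *Casp11*−/− mice do better than wild type. Increase it if the *Tlr4*−/− mice recover.

**2. Why would a milder challenge endanger the marker?**

Under roughly 25 mg/kg, losing TLR4 protects even primed mice. A drug that blocks TLR4 could be classed as a caspase-11 inhibitor, and later dosing would then follow a marker of the wrong activity.

**3. What rescue should the group plan for?**

Only about a quarter of *Casp11*−/− mice survive the stronger challenge, so groups must be large enough to detect modest protection. Build the marker from regimens that also protect *Tlr4*−/− mice, with binding or enzyme assays supporting the target.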